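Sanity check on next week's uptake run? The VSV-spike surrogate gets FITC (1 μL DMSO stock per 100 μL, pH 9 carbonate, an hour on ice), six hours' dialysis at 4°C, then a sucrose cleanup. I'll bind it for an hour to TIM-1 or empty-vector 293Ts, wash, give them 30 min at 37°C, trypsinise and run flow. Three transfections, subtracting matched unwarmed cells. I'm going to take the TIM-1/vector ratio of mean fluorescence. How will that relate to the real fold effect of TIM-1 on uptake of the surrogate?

My first thought is whether labelling at pH 9 damages the particles. An hour on ice with 1% DMSO is mild, though, and TIM-1 recognises envelope phosphatidylserine, so partial loss of spike function should matter little. To shift the ratio much, labelling would need to disrupt envelopes or modify much of that lipid, which I doubt here.

Next I wonder what else carries dye. Dialysis and sucrose should remove most free FITC and soluble protein, but vesicles could remain. They would have to carry much of the signal and respond to TIM-1 quite differently from virions. With both using phosphatidylserine, and little ACE2 on these cells, I wouldn't expect a large distortion.

Fluorescein also dims in acidic endosomes. That lowers both signals, but largely cancels if the particles reach similar compartments by 30 minutes, as seems likely. Trypsin strips most surface virus, keeping the unwarmed subtraction mainly a correction for autofluorescence.

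I therefore expect the ratio to approximate the real fold effect on uptake, provided the warmed vector signal is clearly above its unwarmed control. It is an average over the transfected culture, and includes TIM-1's effect on both binding and subsequent internalisation.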